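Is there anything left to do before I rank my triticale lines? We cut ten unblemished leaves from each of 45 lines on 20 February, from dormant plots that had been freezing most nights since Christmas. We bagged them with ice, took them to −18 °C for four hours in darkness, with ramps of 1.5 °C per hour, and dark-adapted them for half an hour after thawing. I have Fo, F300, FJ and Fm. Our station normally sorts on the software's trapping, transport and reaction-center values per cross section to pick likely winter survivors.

Your station's usual ranking is appropriate here.

This assay runs into trouble when leaves are taken just after hardening, or from chambers kept above freezing. Their fluorescence then tends to bear little relation to survival, perhaps because the thylakoids have yet to experience natural freezes. Your plants had about eight weeks of frost and were still dormant, so that concern does not apply and you have no reason to plan another harvest.

Here is the routine from your four readings.

1. For every leaf, get φPo = 1 − Fo/Fm, VJ = (FJ − Fo)/(Fm − Fo) and Mo = 4(F300 − Fo)/(Fm − Fo). Your software probably lists them already.
2. Trapping, TRo/CS, is φPo × Fo. Multiply that by (1 − VJ) for ETo/CS, or by VJ/Mo for RC/CSo. RC/CSm is φPo × (VJ/Mo) × Fm.
3. Average the ten leaves from each line.
4. As with any run, glance at the correlations among line means. Those four columns should fall as dissipation, Fo − TRo/CS, rises, commonly with coefficients of about −0.4 to −0.8. Positive or mixed signs are what you would expect from premature sampling.
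5. The same columns should rise with ETo/RC, which is (Mo/VJ)(1 − VJ). A flat relationship hints at heavy field injury, but is not by itself grounds for discarding data.
6. Sort from highest to lowest and keep the lines near the top in all four columns. There is no benefit in switching to Fv/Fm, which follows survival less consistently.

The two correlation checks are rules of thumb with limited validation, and a leaf assay remains an indirect measure. Before you stake a release or a major cross on one line, confirm it by freezing whole plants and scoring regrowth. For ordinary selection, go ahead with the data you have.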